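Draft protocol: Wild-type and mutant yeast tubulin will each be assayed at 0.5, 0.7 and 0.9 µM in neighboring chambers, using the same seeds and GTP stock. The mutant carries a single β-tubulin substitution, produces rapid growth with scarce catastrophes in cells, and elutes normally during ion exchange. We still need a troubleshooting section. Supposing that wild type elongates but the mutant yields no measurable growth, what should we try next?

Comments: Most people would blame the seeds or GTP, but growth in the neighboring wild-type chambers would clear both. Consider instead that conditions tuned to a standard material are being applied to one that seems more inclined to build. Seeds are useful only while subunits can add to them without readily assembling on their own. Strengthen assembly enough, and an ordinary concentration becomes an excess.

The cellular behavior points in that direction. The instinctive response of adding more mutant could therefore move you further from its window, using up protein and ending in a false verdict of inactivity. Some such mutants give full kinetics at about a third of the usual concentration. Dilution can also fail, in which case assembly away from the seeds is a suspected but unproven explanation. I would add these steps.

1. Take pure mutant down through 0.4, 0.3, 0.2, 0.15 and 0.1 µM, even though wild type barely grows there.
2. If growth appears, measure it at several concentrations and fit v = kC − b. Where the windows do not overlap, compare the slopes.
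3. If none appears, combine mutant and wild type at 0.25, 0.35 and 0.45 µM each, and compare with pure wild type at the original totals. This remedy is known from only one mutant.
4. Run wild type alone at 0.45 µM. If it fails while the blends grow, conclude that the mutant contributes, and report the rates as those of the 1:1 blend.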